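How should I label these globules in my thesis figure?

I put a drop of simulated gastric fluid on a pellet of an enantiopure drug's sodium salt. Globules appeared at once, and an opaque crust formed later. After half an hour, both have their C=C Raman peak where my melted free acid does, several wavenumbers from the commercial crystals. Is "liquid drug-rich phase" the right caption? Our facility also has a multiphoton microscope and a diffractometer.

Matching one peak to the melt is customary, but it only argues against crystals you have references for. Another polymorph can share that peak and retain the globule shape. Nobody can give you good odds, as the evidence is limited.

Rerun it, following pellet, globules and crust separately over time, wet, while monitoring pH for redissolution. Compare full spectra, including 2850–3100 cm⁻¹, against salt, melt and an average of about five crystal orientations.

Above all, use that multiphoton microscope to look for second harmonic generation, which enantiopure crystals can produce and bulk liquid cannot. A sharp line at half the excitation wavelength distinguishes it from fluorescence. Turn the polarization to catch dark crystals, and register the image against a Raman map so residual salt doesn't fool you.

Check suspected new forms by powder diffraction on several preparations, bearing in mind that drying can transform them. A full spectral match plus no detectable order supports "amorphous." Until then, use "drug-rich globules of undetermined form."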